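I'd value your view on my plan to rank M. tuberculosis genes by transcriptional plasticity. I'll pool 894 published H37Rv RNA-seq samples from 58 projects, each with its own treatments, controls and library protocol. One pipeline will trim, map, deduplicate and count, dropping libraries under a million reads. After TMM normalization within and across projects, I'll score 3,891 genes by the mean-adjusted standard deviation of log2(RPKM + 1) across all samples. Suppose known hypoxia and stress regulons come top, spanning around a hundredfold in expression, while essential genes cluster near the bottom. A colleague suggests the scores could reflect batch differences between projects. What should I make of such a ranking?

I'll follow a transcript from the culture to its score. It first has to survive extraction, ribosomal RNA depletion and library construction, where recovery depends on length, GC content and protocol. TMM corrects library-wide scaling, so gene-specific differences between projects will remain, and they are confounded with treatment. My rough expectation is that these commonly reach twofold or a few-fold, or one to two log2 units. A hundredfold range is about 6.6 units. I also see little reason for library chemistry to single out coherent hypoxia and stress regulons. Differences in aeration or harvesting might induce them, but that would still be real transcriptional responsiveness.

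Next the reads are mapped and deduplicated. Without molecular identifiers, independent fragments sharing coordinates get discarded, especially for abundant transcripts in deep single-end libraries. Could that make highly expressed essential genes look stable? It could flatten some, but it would also trim the induced stress peaks, which remain prominent. Essential genes span a wide range of abundance, and the mean adjustment removes much of any general trend with expression, so I doubt this explains their clustering.

Finally, counts become log2(RPKM + 1). Rare transcripts are noisy in shallow libraries and compressed by the added one. Yet a million reads assigned to 3,891 genes would average about 250 per gene, so I expect this mainly to affect short or barely expressed genes.

I would take the ranking as a broadly real description of plasticity across the sampled conditions, with responsive stress regulons at the top and steadily expressed essential genes near the bottom. Batch effects probably shuffle neighbouring and middle ranks without creating that contrast. To answer your colleague, I'd centre each gene within each project and recalculate the scores, expecting the extremes to persist even though centring also removes some real biology.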